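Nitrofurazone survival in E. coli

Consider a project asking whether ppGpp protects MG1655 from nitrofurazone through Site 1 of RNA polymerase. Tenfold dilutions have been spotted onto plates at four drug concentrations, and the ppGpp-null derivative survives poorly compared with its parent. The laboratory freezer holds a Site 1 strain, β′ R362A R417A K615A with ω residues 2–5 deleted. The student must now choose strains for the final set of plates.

The essential addition is β′ K615A I619A D622A Q623A with normal ω. I619 packs against guanine, D622 and Q623 recognize its pairing edge, and K615 contacts the backbone. Losing all four makes cells nearly as sensitive as losing ppGpp. The freezer allele, based on low-resolution structures, chiefly removes phosphate contacts. Used alone, it can make Site 1 seem almost dispensable.

1. Test binding before reading the plates. Mix 0.1 µM radiolabeled ppGpp with increasing amounts of purified elongation complex, watching for precipitation above 12.5 µM, and spot onto nitrocellulose. Expect measurable binding for wild type and very little for the pocket mutant. Include the older polymerase, whose residual binding is suspected but unconfirmed.
2. Spot both mutants beside the parent and the null at every dose. Report their ranking, since spots give no precise fold difference.
3. Combine the pocket allele with the null background at doses that leave survivors. Sensitivity should not rise. If it does, the altered polymerase has an effect beyond losing its ppGpp response.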